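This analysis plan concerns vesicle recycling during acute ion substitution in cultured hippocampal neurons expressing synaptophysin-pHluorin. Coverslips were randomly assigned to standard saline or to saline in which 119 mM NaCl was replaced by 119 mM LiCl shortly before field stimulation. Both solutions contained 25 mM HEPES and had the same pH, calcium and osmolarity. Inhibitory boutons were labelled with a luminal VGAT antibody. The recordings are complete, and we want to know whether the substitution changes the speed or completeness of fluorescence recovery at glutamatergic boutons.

We will compare the two salines directly at their shared HEPES concentration. Trapped buffer becomes a concern for final vesicle pH when chloride is replaced, as when gluconate in 25 mM HEPES leaves a plateau that less buffer would remove. Here both salts are chlorides, so chloride is unchanged and matched HEPES is an adequate control. No additional buffer or anion series is needed.

An analyst blind to condition will select responding, VGAT-negative boutons, subtract background and average the traces within each coverslip. Each average will be scaled to zero at baseline and one at the end of stimulation, with unscaled amplitudes reported separately. Recovery will be fitted as F(t) = P + (1 − P) × exp(−t/τ), with both P and τ free.

We will compare P and log τ between salines, treating the coverslip as the experimental unit and culture preparation as a block, and report differences with 95% confidence intervals. Any difference will be attributed to replacing sodium with lithium. Because τ includes both retrieval and acidification, we will describe it as the time constant of overall fluorescence recovery.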